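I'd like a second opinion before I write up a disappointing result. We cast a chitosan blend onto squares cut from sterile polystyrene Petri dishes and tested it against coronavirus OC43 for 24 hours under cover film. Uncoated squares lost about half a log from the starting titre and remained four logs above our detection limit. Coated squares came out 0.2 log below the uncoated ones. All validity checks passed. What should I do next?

Write it up using the standard reduction, which is the uncoated minus the coated mean log titre. A small difference can hide an active coating when the bare substrate also suppresses the virus, as steel can with OC43 during long wet contact. Your uncoated squares, however, are already inert plastic, and they kept plenty of infectious virus. A further plastic control would only duplicate them. Report 0.2 log, with its replicate variation, and conclude that this blend showed little or no activity against OC43 over 24 hours of wet contact.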